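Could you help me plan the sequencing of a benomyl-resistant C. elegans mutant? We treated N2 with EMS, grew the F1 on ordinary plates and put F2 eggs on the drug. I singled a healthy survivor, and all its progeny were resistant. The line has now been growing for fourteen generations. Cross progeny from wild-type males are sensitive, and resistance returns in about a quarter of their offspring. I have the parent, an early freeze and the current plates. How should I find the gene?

You can use the current plates and look for homozygous variants. An early stock becomes important when a founder was selected as an F1, because it may have survived through two heterozygous mutations, one of which was later lost. You first applied the drug to the F2, when recessive alleles could already be homozygous. Your survivor bred true immediately, and the cross behaves as one recessive locus, so standard mapping fits.

1. Cross the line to parental males, pick cross progeny and let them self without drug.

2. Select their offspring at the screening dose. Single roughly twenty to fifty survivors and confirm that their broods are uniformly resistant. Take most care here, because sensitive animals that slip through will blur the map.

3. Pool similar amounts of the confirmed broods and sequence the pool to about thirtyfold coverage or more. Sequence your own parental stock too.

4. Subtract the parental variants and plot the allele fractions of the remaining changes along each chromosome. Unlinked changes should lie near one half, while those close to the causal mutation should approach one.

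5. Within that peak, keep homozygous or nearly homozygous nonsense, splice, frameshift and missense changes, and inspect coverage for deletions. Look at ben-1 first if it falls in the interval, since its loss is a well-known cause of benomyl resistance.

6. Test the best candidate by introducing a wild-type copy, which should restore sensitivity. If a known recessive allele is available, a complementation test gives further evidence.

7. Recreate your allele in the parent and test heterozygotes and homozygotes at the original dose, with the parent and your isolate as controls. Your cross predicts that only the homozygotes will match the isolate.

If they do, you have the gene. Freeze the backcrossed and recreated strains, and keep the early tube as a backup.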